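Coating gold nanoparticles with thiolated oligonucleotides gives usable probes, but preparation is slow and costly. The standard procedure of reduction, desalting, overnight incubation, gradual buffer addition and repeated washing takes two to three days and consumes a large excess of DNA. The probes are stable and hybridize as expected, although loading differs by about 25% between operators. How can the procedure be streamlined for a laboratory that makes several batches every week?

Replace salt ageing with freezing. Mix citrate gold with thiolated DNA at about 300 strands per 13 nm particle, without added salt, freeze at −20 °C for two hours, thaw and wash three times. This takes half a day and removes the additions most likely to vary between operators.

Disulfide-protected DNA often works directly, so test omitting reduction and desalting. Otherwise, reduce one large lot and freeze single-use aliquots. Titrate the DNA down to the lowest ratio that stays red after thawing and in 0.3 M NaCl, then compare loading and hybridization with a conventional batch.

If freezing causes aggregation, as it can with larger particles, use more DNA or try loading in pH 3 citrate, which suits adenine-rich strands. Butanol dehydration takes minutes and is preferable when maximum density matters.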